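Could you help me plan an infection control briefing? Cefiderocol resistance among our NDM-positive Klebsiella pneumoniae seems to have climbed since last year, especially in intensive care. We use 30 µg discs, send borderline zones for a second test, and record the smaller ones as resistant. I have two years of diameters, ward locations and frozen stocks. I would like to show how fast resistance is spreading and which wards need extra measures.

First establish which isolates are resistant. In NDM-positive Klebsiella, even zones below the area of technical uncertainty (ATU) are often falsely resistant, so your trend could reflect a susceptible clone with small zones or a change of discs or agar.

1. Revive all isolates from both years with zones within or below the ATU, unless they already have a valid microdilution result. The small zones matter most, since you have never checked them.
2. Test them by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, incubating in air at 35 ± 1°C for 18 ± 2 hours.
3. Take the first well showing only faint haze or a button under 1 mm as the endpoint. Above 2 mg/L is resistant, subject to current breakpoints.
4. For each ward and year, divide confirmed resistant isolates by all isolates tested.
5. Have a reference laboratory check some disagreements, because commercial microdilution also makes errors.

Evidence on the size of this bias is thin, so do not apply a correction factor. Keep your NDM precautions in place, and claim a rise only if it survives retesting.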